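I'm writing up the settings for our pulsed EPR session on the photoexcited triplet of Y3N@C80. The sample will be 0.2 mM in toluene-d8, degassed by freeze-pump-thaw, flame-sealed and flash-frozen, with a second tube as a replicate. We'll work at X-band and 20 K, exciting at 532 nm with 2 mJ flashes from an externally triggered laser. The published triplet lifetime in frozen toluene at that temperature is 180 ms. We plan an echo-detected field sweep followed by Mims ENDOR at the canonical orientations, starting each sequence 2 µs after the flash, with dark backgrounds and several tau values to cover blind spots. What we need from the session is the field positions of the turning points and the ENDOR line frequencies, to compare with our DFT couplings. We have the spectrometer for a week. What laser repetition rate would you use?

A 180 ms lifetime suggests waiting five lifetimes and running at about 1 Hz. That would matter if you wanted undistorted sublevel populations or kinetics. Your turning points and ENDOR frequencies are set by the spin Hamiltonian, though, and triplets left over from the previous flash have the same couplings as fresh ones. Incomplete recovery should change intensities while leaving positions alone.

The real tradeoff is between faster averaging and depletion of the ground state. A 2 mJ flash contains about five quadrillion photons, comparable to the number of molecules in 50 µL of your solution. Allowing for optical losses and partial absorption, I would expect only a fraction to be excited each time. If that fraction is a fifth, the fresh signal per flash at 10 Hz is about 80% of its fully recovered value, giving roughly two and a half times the signal-to-noise of 1 Hz in the same time. Even if half are excited, you gain nearly twofold. Going to 20 Hz adds little in either case and doubles the heat load. With weak ENDOR effects, several orientations, several tau values and two tubes, the gain at 10 Hz could save days.

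Surviving triplets may relax toward thermal populations and add an absorptive contribution, or retain some saturation from the previous sequence. Either could alter the polarization pattern, but you aren't fitting that. Oxygen-driven photochemistry is unlikely in degassed, sealed tubes, while your dark backgrounds and tau values already cover persistent dark signals and blind spots.

Heating is the one concern your settings don't rule out. At 10 Hz you deliver up to 20 mW, which could warm the glass above the sensor reading, shorten the phase memory time or encourage motion of the cluster inside the cage. I expect it to be tolerable at 20 K, but that depends on your cryostat.

I would use 10 Hz, with one sequence per flash. I'm fairly confident it beats 1 Hz, though the optimum is probably broad. Before the long ENDOR runs, compare a short field sweep with one at 1 Hz, and drop to 5 Hz if the turning points shift or one you need loses more than half its echo per shot.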